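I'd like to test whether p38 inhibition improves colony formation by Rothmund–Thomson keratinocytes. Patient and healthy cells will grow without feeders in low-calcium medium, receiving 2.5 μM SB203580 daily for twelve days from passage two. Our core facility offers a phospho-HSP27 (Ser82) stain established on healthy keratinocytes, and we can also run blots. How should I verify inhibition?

Contaminating feeder signal is the usual worry with keratinocytes, but you have no feeders. My concern is that the assay on offer watches a shared, downstream site and has been proved only in healthy cells. Where another pathway feeds such a site, it can stay lit after the intended pathway goes dark.

In fibroblasts from this syndrome, phospho-HSP27 can persist although SB203580 has blocked p38, whereas normal fibroblasts lose signal. The observation is preliminary and has no known mechanism, so I only suspect it in keratinocytes. If it applies, staining would make an effective dose look useless.

Go to the protein that p38 itself phosphorylates. Blot total MK2 from young, dividing vehicle and drug cultures of each donor, with 45–50 kDa well resolved. You need two bands in vehicle, and successful inhibition should remove the upper, activated one while leaving the lower. Adopt the stain only for donors in whom it follows that change on your daily schedule.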